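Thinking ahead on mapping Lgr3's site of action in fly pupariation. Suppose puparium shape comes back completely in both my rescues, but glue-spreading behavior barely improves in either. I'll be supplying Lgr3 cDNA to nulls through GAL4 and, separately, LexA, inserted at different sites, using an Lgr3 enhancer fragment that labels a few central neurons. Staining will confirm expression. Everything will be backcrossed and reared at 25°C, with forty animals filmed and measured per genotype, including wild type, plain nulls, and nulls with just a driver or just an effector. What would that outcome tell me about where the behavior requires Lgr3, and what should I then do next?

Full recovery of puparium shape would show that the cDNA makes functional receptor, and staining would place it in the labelled neurons. It would be tempting to conclude that glue spreading needs Lgr3 in other cells. That follows only if the rescue supplies enough receptor at the right time, and if nothing you introduced suppresses the behavior independently.

An insertion can disrupt a nearby gene, but two different sites make that an unlikely explanation for both failures. Using GAL4 and LexA argues against a peculiarity of either protein, while backcrossing and a common temperature limit background and rearing effects. Forty animals per genotype should reveal any substantial rescue. Both drivers, however, contain the same enhancer fragment. Besides directing expression, an extra copy of regulatory DNA could compete for transcription factors, and it sends a foreign activator into the same few neurons in both cases. Either effect could disturb glue spreading while sparing shape. This is only a risk, but agreement between the two rescues cannot exclude it.

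Your driver-only controls cannot exclude it either, because they are nulls. They already lack the behavior, so a driver that blocks it would look just like a harmless one. The wild types perform the behavior but carry no driver. The outcome would therefore show that Lgr3 in the labelled cells suffices for shape, while leaving its site of action for glue spreading unresolved.

Next, film animals carrying each driver alone in an Lgr3-positive background, alongside siblings without it. If the drivers impair glue spreading, the failed rescues say nothing about location, and you should reach those neurons with a driver built from different regulatory DNA that leaves the behavior intact. If they behave normally, insufficient coverage or unsuitable expression becomes the better reading, and you should move to a rescue that reproduces the full endogenous Lgr3 pattern. Make that comparison before searching for a second set of neurons.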